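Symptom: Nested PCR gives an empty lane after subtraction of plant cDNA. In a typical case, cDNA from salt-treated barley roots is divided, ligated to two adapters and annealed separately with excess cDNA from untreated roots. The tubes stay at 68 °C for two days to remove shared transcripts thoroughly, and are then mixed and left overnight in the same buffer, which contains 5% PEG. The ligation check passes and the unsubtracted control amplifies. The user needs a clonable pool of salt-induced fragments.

Repeat the hybridizations, and raise PEG to about 15% when you combine the tubes.

Exponential amplification needs duplexes with a different adapter at each end. These form only after mixing, from strands that are still unpaired. After two days such strands are so dilute that annealing has almost stopped. Additional PEG raises their effective concentration and restarts it. Fresh driver contributes no adapter-bearing strands, and extra PCR cycles are not a dependable rescue.

1. Mix about 10 ng of each tester with a 60-fold excess of driver in 5 µl of buffer containing 5% PEG 6000–8000.
2. Denature under oil and hold at 68 °C for about 45 hours.
3. Combine without denaturing, and add 2.5 µl of 55% PEG to the 10 µl pool.
4. Incubate for 24 hours, dilute, fill in the ends and amplify.

If the buffer cannot be changed, cut the first incubation to about 8 hours and accept weaker enrichment. At constant PEG, failure can begin beyond roughly 18 hours. That figure comes from mammalian material, so try several durations on root cDNA, with and without the increase.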